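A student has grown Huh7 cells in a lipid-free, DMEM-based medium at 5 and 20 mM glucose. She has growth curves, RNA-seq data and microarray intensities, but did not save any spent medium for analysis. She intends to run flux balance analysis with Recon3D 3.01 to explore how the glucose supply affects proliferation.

**1. What must she change before predicting growth, and why?**

She must give Rtotal, Rtotal2 and Rtotal3 a synthesis route. Without these generic acyl groups, lysophosphatidic acid and the biomass phospholipids downstream are blocked. A default triglyceride sink masks the defect while contributing carbon and energy absent from her medium.

She closes sinks, demands and all uptake except medium components and oxygen, retaining default secretion bounds. She then adds three cytosolic reactions:

- stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

Measured fatty acid composition, if available, should replace the assumed equal proportions, with CoA kept balanced.

**2. How can she tell that the change worked?**

She maximises a temporary demand for each donor, because a single unavailable donor disables the pool. The octadecadienoyl isomer needs attention, as humans do not synthesise linoleate. She next confirms production of phosphatidylcholine, phosphatidylethanolamine, phosphatidylserine and biomass. Since placeholders can conceal imbalances, she also verifies that the model yields neither ATP nor carbon with every uptake closed. Passing establishes feasibility, but does not show that lipid fluxes are accurate.

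**3. How should she compare the glucose levels?**

Uptake limits based on concentration divided by culture time can overstate glucose dependence. Lacking measured rates, she can add expression limits.

She first replaces expression zeros, which can abolish growth, with (gene's microarray intensity ÷ array median) × RNA-seq median. Unmatched genes receive the maximum observed value. She scores reactions by summing isoenzymes and taking the minimum across subunits, then caps each permitted direction at α × score. Reactions without genes stay unchanged. Starting from a nonlimiting α, she lowers it until growth across media follows her measured pattern.

This is a fit, and the procedure's experimental support is thin and comes from serum-grown cells. She should test it against separate measurements, such as growth at another glucose concentration.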